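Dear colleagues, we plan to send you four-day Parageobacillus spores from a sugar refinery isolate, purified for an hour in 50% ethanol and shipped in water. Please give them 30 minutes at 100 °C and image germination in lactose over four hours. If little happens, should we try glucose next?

Your request assumes that a standard heat treatment preserves the activity under study, but fragile components can fail while everything looks normal. Heated plasma still makes an acceptable mosquito meal, for instance, yet no longer prompts some of the gene responses to unheated blood. With your spores, a response lost in preparation would be blamed on the sugar.

Changing sugars would not rescue it. In Parageobacillus, ethanol followed by boiling holds germination to 5% or less in both lactose and glucose, although either treatment by itself activates the spores.

Please wash four times after the ethanol, and we will omit the boiling. We will incubate at 55 °C and score at zero and four hours. If lactose then disappoints, we can try 100 mM glucose on those same unboiled stocks.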